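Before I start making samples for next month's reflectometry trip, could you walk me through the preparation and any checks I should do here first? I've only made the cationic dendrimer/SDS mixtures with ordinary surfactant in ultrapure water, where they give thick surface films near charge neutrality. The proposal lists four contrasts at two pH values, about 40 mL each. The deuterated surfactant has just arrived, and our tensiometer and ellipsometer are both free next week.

First check that your films survive isotopic substitution, because near neutrality a small change in charge or surfactant purity can alter them greatly. Next week, compare the two SDS lots by tensiometry. A minimum near the CMC (about 8 mM) suggests dodecanol, in which case recrystallise from ethanol if you have enough.

Then make small batches of your usual mixture and all four contrasts at both pH values. Include deuterated SDS in D2O, since both substitutions together may suppress material beneath the monolayer even when neither does alone, though this is uncertain for dendrimers. Follow each by ellipsometry for several hours, subtracting its own solvent baseline, and note turbidity. If they differ, try SDS concentrations about 20% either side to see whether neutrality has shifted. If a difference persists, simulate that contrast down to a bare monolayer with its bound dendrimer, and plan to fit its underlying coverage separately, allowing zero.

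I assume your contrasts are both surfactants in D2O and null reflecting water (8.1% D2O by volume). Eight samples need 320 mL, including about 175 mL of D2O, so allow double for tests and repeats. Match molar concentrations, as deuterated SDS is about 9% heavier.

Prepare double-strength stocks in each solvent and adjust with HCl or NaOH (DCl or NaOD for D2O). Although pD is the meter reading plus 0.4, amine pKa values rise similarly, so matching readings is a sensible start for equal charge.

Mix 20 mL of each stock at the facility, keeping order, speed and sample age fixed, and recheck the pH. Pour every trough identically, since transferred aggregates can change the film, and bring fresh SDS stocks because it hydrolyses in acid.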